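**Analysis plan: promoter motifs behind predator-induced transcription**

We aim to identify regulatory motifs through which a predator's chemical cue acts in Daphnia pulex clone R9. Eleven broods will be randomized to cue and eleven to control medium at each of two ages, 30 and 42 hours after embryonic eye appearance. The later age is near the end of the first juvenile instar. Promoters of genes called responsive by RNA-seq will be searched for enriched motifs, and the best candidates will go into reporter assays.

**Rationale.** The motif search will describe whatever process generated the gene list. At 42 hours, though not at 30, R9 broods separate into two expression groups that differ by more than the cue effect. Molt phase is the suspected reason. Should treatments be spread unequally over these groups, we could build reporters for motifs unrelated to the cue.

**Inspection.** Broods will never be pooled. Before making any gene list, we will plot principal components of the 500 most variable genes, colored by treatment and by two transcripts that increase ahead of molting, chitin synthase 1 (kkv) and neverland1 (nvd1).

**Gene lists.** Each age will follow one of three routes.

1. Where marker levels are even across broods, we will test treatment in the standard way. Clustering alone will not be grounds for removal.
2. Where the markers follow a division or a continuum and the treatments share a range of levels, we will adjust. Given distinct groups, we will accept reduced power and use one containing replicates of each treatment. Broods will be scored on the first principal component of variance-stabilized kkv and nvd1 counts. We will regress this score on stage, retain the residuals, and run a likelihood-ratio test of `~ score + treatment` against `~ score` within each stage.
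3. Where marker levels divide wholly by treatment, expression data cannot separate a timing shift from direct regulation. Our first recourse will be to time molts in spare broods from both arms, ahead of any correction.

**Motif search.** The adjustment is usable but of unproven advantage, and it can delete true targets. We will therefore also search and report the list from all randomized broods without adjustment, which estimates the total effect at each age, including any timing change.

**Selection.** Where two lists exist, motifs found in only one will be reported as dependent on the analysis. Motifs enriched in both will enter reporter assays first.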